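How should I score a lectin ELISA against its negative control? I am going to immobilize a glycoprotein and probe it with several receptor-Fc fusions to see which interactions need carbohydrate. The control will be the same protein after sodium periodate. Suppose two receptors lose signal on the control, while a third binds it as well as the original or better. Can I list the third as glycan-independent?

Those readings come from receptors meeting whatever periodate leaves on the protein. It cuts vicinal diols into amine-reactive aldehydes and spares sugars without such diols, so your control wells hold surviving sugars, damaged sugars and new reactive groups.

Receptors respond to that surface differently. On plate-bound keyhole limpet and Fissurella hemocyanins, oxidation takes macrophage galactose-type lectin (MGL) binding from low to substantial, while mannose receptor and TLR4 binding fall. PNGase F also lowers the latter two, but leaves MGL near native. Exposure of inner galactose is one possible cause of the rise, and aldehyde or crosslinking effects are another. With a different glycoprotein, assume neither a gain nor a loss.

So no, your third receptor could still be recognizing sugar. Prepare native, oxidized and PNGase F-treated protein, coat them at the same concentration overnight at 4 °C, and test every receptor on all three. The digest also retains some glycan, but it shows which changes are particular to oxidation. List a rise confined to the oxidized wells as a periodate-specific gain in binding.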